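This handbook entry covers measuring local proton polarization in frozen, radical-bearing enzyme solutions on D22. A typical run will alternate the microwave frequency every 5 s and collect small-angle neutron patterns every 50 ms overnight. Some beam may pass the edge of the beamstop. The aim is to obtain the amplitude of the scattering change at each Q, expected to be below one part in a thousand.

Most users would first sum the cycles and subtract the mean. That removes static scattering but keeps the crossed-wire detector's own modulation, which approaches 0.1% in leaked spots and likely spreads into low Q.

1. Minimize leakage, because bright spots probably carry the greatest risk.
2. Never normalize by an unchecked spot, because its oscillation would enter all the data. Compare it with the transmission change expected from NMR first.
3. Count a blank to comparable statistics with the same microwave cycle, trigger, frames, geometry and beamstop, because the modulation is locked to the framing. Diluted enzyme sacrifices some signal. Solvent should avoid this, but must reproduce the spot modulation.
4. Scale both datasets alike and form Z = I − ⟨I⟩, removing each cycle mean.
5. Extract the oscillation as C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M), for frames k and M = 200.
6. Subtract the blank's C and S separately at each Q, because phase matters. This assumes detector stability.

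The procedure is workable, although not shown to surpass background fitting. Report √(C² + S²) from the corrected values.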